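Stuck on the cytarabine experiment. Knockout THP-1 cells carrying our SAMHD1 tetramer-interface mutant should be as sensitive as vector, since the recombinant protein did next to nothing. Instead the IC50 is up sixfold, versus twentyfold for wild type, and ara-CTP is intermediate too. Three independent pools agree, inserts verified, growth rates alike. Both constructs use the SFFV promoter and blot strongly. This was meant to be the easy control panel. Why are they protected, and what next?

Your mutant is most likely still partly active in cells. Interface mutations often just weaken assembly and leave the catalytic site intact, so a protein that looks dead in a dilute assay may tetramerize at SFFV-driven concentrations with cellular GTP and dNTPs. Intermediate ara-CTP fits that, while your checks argue against a pool or growth artifact. This doesn't hold for every mutant or cell system, so test it in yours.

1. Add a catalytic mutant, H206A/D207A or D311A, in the same vector. If it matches empty vector for IC50 and ara-CTP at comparable expression, residual hydrolysis is the likely answer and you have your replacement control. Measure dNTPs in the same extracts, since partial depletion by the interface mutant would support this.
2. Meanwhile, treat your existing pools with Vpx or control virus-like particles for 24 hours, then repeat the dose response and ara-CTP measurement. Confirm degradation by blot. Resensitization shows that protection depends on the protein.
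3. Blot a lysate dilution series against parental THP-1, since saturated bands hide large excesses. Then bring expression near endogenous levels with a weaker or inducible promoter. If abundance is compensating, the mutant should lose protection before wild type does.
4. For biochemical confirmation, titrate the recombinant protein upward using ara-CTP as substrate, with GTP and a dNTP activator, because ara-CTP cannot activate the enzyme itself.

If the catalytic mutant also protects, or protection survives degradation, check deoxycytidine kinase and ENT1 and rederive the pools side by side. Otherwise, finish the panel with the catalytic mutant and report the interface mutant as a partial loss of function.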